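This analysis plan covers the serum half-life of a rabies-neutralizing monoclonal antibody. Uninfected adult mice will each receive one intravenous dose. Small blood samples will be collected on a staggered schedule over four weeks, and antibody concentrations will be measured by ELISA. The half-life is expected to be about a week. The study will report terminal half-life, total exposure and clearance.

These mice carry no virus, so the antibody's elimination alone sets the study length. Observation to about day 100 is needed when protection is being assessed, because one dose can delay death without preventing it in some lyssavirus infections. Labs differ in whether they find that, so efficacy studies must check their own regimens. Here there is no infection to relapse, and four weeks covers about four expected half-lives.

1. Samples will be taken at about 15 minutes, six hours, and days 1, 3, 7, 14, 21 and 28. Bleeds will rotate among subgroups to stay within approved blood volumes, and actual collection times will be recorded.

2. Sera will be assayed in duplicate against standards prepared in matching mouse serum. Values below the quantification limit will be flagged, and time points dominated by them will be left out of the terminal fit.

3. Mean concentration will be plotted on a logarithmic axis against time. The terminal phase will comprise at least three time points after distribution is complete.

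4. The natural logarithm of concentration will be regressed on time over that phase. With k equal to the negative of the slope, half-life is ln(2)/k.

5. Area under the curve will be calculated by the trapezoidal rule and extended to infinity by adding the last measurable concentration divided by k. Clearance is dose divided by that area. An extrapolated share above 20% will be noted.

6. Confidence intervals will be obtained by resampling whole animals within subgroups. Any abrupt late fall in concentration will prompt testing for anti-drug antibodies.

The study will close after the day-28 sample, and the half-life will be reported from those data.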